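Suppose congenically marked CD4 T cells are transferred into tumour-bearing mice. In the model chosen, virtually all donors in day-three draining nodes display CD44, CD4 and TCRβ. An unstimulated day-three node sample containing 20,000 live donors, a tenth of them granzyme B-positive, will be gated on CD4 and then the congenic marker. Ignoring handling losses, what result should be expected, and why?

The analysis makes one characteristic a condition of being counted. Such a condition biases a result when some true members lack the characteristic, particularly if they also behave differently. This occurs in melanoma lung metastases, where many activated donors are CD4-negative after a week. Excluding them reduces the count, conceals cytotoxicity and raises the apparent share producing several cytokines.

In the tissue and on the day specified, however, virtually every donor carries CD4. The gate recovers the total multiplied by (1 − f), where f is the CD4-negative fraction, and here f is effectively zero.

The expected result is therefore about 20,000 donors, of which about 2,000 contain granzyme B. Gate as planned, and report the count and the 10% frequency without correction.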